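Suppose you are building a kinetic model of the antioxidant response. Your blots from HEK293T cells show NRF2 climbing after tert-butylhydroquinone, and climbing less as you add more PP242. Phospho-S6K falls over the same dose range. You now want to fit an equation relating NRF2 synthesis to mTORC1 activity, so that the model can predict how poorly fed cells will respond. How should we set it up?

First we find out whether mTORC1 belongs in the equation. NRF2 turns over quickly, so it needs continuing translation, but that translation need not depend on mTORC1. In these cells, induction can fail under PP242 yet survive Torin1, rapamycin and starvation. Your curve could fit beautifully and mispredict the very condition you care about. The evidence is limited and laboratories disagree, so measure it yourself.

Set up five conditions: vehicle, PP242, Torin1, rapamycin, and withdrawal of serum and amino acids. Give each four hours with or without your activator, at the same oxygen level. Watch Torin1 most closely, because it inhibits the same active site with different chemistry. Begin at 250 nM, and adjust it and PP242 until they lower phospho-S6K and phospho-4E-BP1 equally. Normalize NRF2 to loading, subtract the unstimulated value, and test each difference against vehicle's.

If PP242 stands alone, its effect is probably off-target, and your curve cannot supply an mTORC1 term. If Torin1 agrees, seek genetic confirmation before relying on that term.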